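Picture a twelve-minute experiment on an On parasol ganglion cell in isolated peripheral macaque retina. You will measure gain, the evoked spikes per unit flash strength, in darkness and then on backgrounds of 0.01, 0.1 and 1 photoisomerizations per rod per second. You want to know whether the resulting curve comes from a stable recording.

Would slightly higher dark gain afterward prove drift?

No. In these cells, background exposure shrinks the small gap between dark gain and peak gain.

Where else can you check stability?

Revisit a background near 0.05 photoisomerizations per rod per second, where gain is reproducible.

How should you obtain the dark point?

Using fresh tissue and two fixed flash strengths, measure initially, after twelve dark minutes, and after the backgrounds. If only the last measurement shifts beyond trial variability while the reference holds, try collecting all dark responses first and normalizing to those.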